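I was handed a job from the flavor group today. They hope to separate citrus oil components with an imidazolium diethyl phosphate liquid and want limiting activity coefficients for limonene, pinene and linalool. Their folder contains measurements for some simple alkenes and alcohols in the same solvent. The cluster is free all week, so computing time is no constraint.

I am tempted to run everything in COSMO-RS at BP-TZVPD-FINE, but with this anion it overshoots alkenes around fivefold and alkanes tenfold. Its strengths are alcohols, ketones and ethers, so it gets linalool. My hydrocarbons start at cheap BP-SVP-AM1, which should be nearest, although low. BP-TZVP would undershoot further.

For imidazolium this is only an assumption, and other labs report mixed outcomes. I will therefore calculate the folder's solutes at all three levels, halve any uncorrected separate-ion values, and let the lowest root mean square of ln(predicted/measured) decide for each family.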